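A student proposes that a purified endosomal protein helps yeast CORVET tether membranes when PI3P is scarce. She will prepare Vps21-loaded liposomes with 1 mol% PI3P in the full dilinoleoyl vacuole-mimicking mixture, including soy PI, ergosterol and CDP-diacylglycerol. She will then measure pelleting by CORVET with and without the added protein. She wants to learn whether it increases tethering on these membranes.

Question 1: When do lipids mislead a CORVET experiment?

Answer: They mislead when weak tethering on low PI3P or an unsuitable background is taken to mean inactive protein. The usual remedy is 10 mol% PI3P in the full dilinoleoyl mixture.

Question 2: Does she need that remedy?

Answer: No. Her background is already suitable, and raising PI3P would remove the very condition she is studying.

Question 3: How should she proceed?

Answer: She should keep 1 mol% and compare replicates as planned, including CORVET-free and Vps21-free controls with and without the added protein.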